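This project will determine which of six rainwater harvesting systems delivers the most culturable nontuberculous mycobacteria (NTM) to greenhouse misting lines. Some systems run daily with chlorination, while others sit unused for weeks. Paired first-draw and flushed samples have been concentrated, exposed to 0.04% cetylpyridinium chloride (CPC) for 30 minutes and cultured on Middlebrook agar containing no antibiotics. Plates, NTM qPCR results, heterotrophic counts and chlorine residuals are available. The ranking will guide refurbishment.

The primary outcome will be the count adjusted for colony identity. CPC removes only part of the competing flora, so the dirtiest water can give the largest count with the smallest NTM share. That share can fall below a tenth in stagnant tap water and exceed three quarters at cleaner outlets, enough to reverse a ranking. Agreement with qPCR will not count as confirmation, because standing water can enrich NTM and competitors together.

1. We will screen heterotrophic counts alongside residuals. Thousands of CFU/mL will mark a sample as suspect, while values below about 200 will be reassuring. These guides are unvalidated, particularly for rainwater, so we will check them against our identifications.
2. Suspect outlets will be resampled and plated at several volumes, aiming for 1–300 colonies per plate. Antibiotic-containing selective medium will run in parallel, with its recovery checked.
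3. At least 10% of colonies from every sample will be picked at random. We will pick more where NTM are rare, since finding none among n picks still permits a share near 3/n.
4. Isolates will undergo bead-beating extraction and MALDI-TOF with a mycobacterial library and a mycobacterial positive control. NTM, other organisms, unidentified isolates and failed subcultures will be tallied separately. Unidentified isolates will receive acid-fast staining or sequencing.
5. We will calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed). No fraction will be transferred between systems or flush stages.
6. The report will give both counts and the number analyzed, with rankings reassessed after adjustment. Any interim figures from suspect samples will carry a warning that they may be mostly other organisms.

Where a low adjusted count accompanies high qPCR, we will present both and flag the culture as compromised, without concluding that NTM are scarce. Competitors mask NTM, CPC kills some, and others may fail to regrow, while qPCR includes dead cells.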